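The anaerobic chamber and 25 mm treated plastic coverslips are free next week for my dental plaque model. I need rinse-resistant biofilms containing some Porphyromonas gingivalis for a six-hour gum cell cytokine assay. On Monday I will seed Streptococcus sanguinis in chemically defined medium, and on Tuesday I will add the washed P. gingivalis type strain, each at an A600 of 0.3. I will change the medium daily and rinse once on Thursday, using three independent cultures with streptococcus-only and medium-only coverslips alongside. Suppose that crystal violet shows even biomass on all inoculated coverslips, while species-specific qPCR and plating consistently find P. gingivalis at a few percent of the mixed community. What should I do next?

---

A few percent of P. gingivalis meets the stated need for some to be present, provided the measurements mean what they seem to. Could crystal violet be misleading? It stains matrix and dead cells, and can bind treated plastic as well. But the medium-only coverslips reveal that background, and even biomass remaining after the rinse is the attachment required. Likewise, qPCR detects DNA from dead bacteria, but consistent recovery by plating shows that living P. gingivalis remains.

Does S. sanguinis do anything besides provide a foundation? It makes hydrogen peroxide, which could harm its partner. That production needs oxygen, so it should be minimal in the chamber, and the viable counts show that the partner survived. Peroxide or acid could still influence gum cells during an oxygenated assay. However, the exposure lasts only six hours, and the streptococcus-only coverslips carry similar biomass, so that contribution already has a suitable comparison.

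What about P. gingivalis itself? Its gingipain proteases can degrade cytokines while the organism stimulates their release. Would that invalidate the assay? With a minority population and a short exposure, I have no particular reason to expect the signal to disappear. Any reduction in accumulated cytokine relative to streptococci alone would be part of the net effect of adding this organism, which is what the comparison measures.

Could the medium changes and rinse have removed too much? They carry away loose cells as well as spent medium, and a defined medium may favour the streptococcus. Equal starting absorbances therefore need not give equal final shares, especially with a day's head start. Finding a similar minority in three independent cultures after those exchanges argues for reproducible retention, with little chance that leftover inoculum explains it.

On those results, I am fairly sure you would have the rinse-resistant mixed biofilms you need. Move on to the six-hour gum cell cytokine assay, with the streptococcus-only and medium-only coverslips alongside.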